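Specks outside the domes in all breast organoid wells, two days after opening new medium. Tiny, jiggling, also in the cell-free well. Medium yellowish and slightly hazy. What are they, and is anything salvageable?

This is almost certainly bacterial contamination, probably from the new medium or a supplement. Debris jiggles too, but wouldn't turn a cell-free well yellow and hazy.

1. Disinfect and discard the plates and medium, keeping a sample for testing. Clean the hood, incubator and water bath.
2. Incubate that sample and each supplement separately in antibiotic-free medium at 37 °C for two to three days, beside a clean control, to find the source.
3. Restart from frozen stocks with fresh reagents, and quarantine anything else fed from that bottle.

Attempt rescue only for irreplaceable lines. Release the organoids, wash them five times in cold medium, and re-embed with Primocin at 100 µg/mL in quarantine for two weeks. Trust them only after two clean antibiotic-free weeks and a negative mycoplasma test.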